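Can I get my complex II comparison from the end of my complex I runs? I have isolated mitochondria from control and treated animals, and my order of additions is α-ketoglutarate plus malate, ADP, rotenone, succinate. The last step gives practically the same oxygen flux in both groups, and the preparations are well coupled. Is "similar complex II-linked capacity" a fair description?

Not until you repeat it with glutamate. Your starting substrates still matter after rotenone. Through aspartate aminotransferase, α-ketoglutarate favours oxaloacetate, a strong succinate dehydrogenase inhibitor, whereas glutamate consumes it. Two well-coupled groups can look alike because both are inhibited.

Replace α-ketoglutarate with 10 mM glutamate, alongside 2 mM malate. Follow with 2 mM ADP and 10 mM pyruvate, then around 1.5 µM rotenone, then 10 mM succinate, titrating to check the doses. Compare those plateaus, and cross-check with a glutamate run in which succinate precedes rotenone.

In brain preparations, α-ketoglutarate can take away something like 40% or more of the flux and obscure a moderate group difference. Support for this is slim, the mechanism is unconfirmed, and your tissue may differ. Split each preparation between the two backgrounds and calculate 1 − (succinate flux with α-ketoglutarate / succinate flux with glutamate). Avoid a blanket correction, since treatment could alter the suppression.

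If you cannot repeat it, write "succinate-supported respiration with α-ketoglutarate, malate and rotenone present", and acknowledge that inhibition could be hiding a difference.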